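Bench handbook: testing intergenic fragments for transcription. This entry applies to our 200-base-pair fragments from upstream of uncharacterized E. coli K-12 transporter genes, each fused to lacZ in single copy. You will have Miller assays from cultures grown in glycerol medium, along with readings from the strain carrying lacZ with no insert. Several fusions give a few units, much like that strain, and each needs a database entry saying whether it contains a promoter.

1. Enter these fragments as "unresolved" for now. An insert can lower background, for example by reducing upstream read-through, so a real promoter may only bring the signal back to the no-insert value. Replication cannot correct this.
2. Find candidate −10 elements on both strands, preferably from mapped start sites, because an overlooked promoter will remain in your baseline.
3. Build the same fragment with every candidate facing lacZ inactivated. For sigma-70, change adenine −11 to thymine or thymine −7 to adenine. Preserve length, junctions and regulator sites so that the background stays comparable. This construct is your zero.
4. If there are several candidates, make single mutants too, but never use them as the baseline, because silencing one promoter can relieve interference with another.
5. Assay intact, mutant and no-insert strains together in the same host and medium, since conditions affect background.
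6. Subtract the fully inactivated mean from the intact mean. A reproducible drop on mutation means "active," even at the no-insert level. Otherwise, enter "no activity detected from the tested elements under these conditions."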